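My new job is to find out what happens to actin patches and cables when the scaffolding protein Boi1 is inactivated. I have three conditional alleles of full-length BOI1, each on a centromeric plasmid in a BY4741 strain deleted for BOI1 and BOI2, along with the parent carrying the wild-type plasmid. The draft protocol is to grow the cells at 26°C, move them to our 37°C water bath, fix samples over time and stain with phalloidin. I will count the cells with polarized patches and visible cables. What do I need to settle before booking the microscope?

A quick run at 37°C could have me reporting that actin organization does not need Boi1, on the strength of pictures of cells in which Boi1 was still doing its job. In this background, some plasmid-borne mutants of full-length BOI1 grow on plates at 26°C, fail at 35°C and grow quite well at 37°C. I cannot treat the hotter bath as the more thorough way to inactivate the protein. The shift temperature matters more than anything I do at the microscope, so I will work in this order.

1. I will grow all four strains at 26°C, with the alleles left on their plasmids.
2. I will spot identical serial dilutions of each mutant and the parent on matched plates, and incubate them at measured temperatures of 35°C and 37°C. A third plate at 26°C will show that the cells were viable.
3. After two days I will compare them. A mutant that grows clearly better at 37°C than at 35°C, while the parent grows well at both, has the reversed response. If it grows at 26°C and fails at 35°C, it is usable whatever it does at 37°C.
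4. I will set the bath to 35°C and check it with a thermometer, since a bath that runs warm could let the mutants grow.
5. I will shift the confirmed mutants and the parent together, keep unshifted cultures at 26°C, and fix a series of samples. These mutants stop growing slowly at 35°C, so one early sample would not be enough.
6. I will stain all samples alike and compare each mutant with the parent at the same time and temperature.

The reversal is a result from plates, and my imaging cultures will be liquid, so I will follow their growth as I sample. I am changing the shift in the protocol to 35°C and spotting the plates first.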